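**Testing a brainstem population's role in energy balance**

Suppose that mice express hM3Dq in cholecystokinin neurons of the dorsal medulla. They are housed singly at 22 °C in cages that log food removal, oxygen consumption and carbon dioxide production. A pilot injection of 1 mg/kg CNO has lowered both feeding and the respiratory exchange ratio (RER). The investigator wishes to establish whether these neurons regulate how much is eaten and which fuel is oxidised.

Choose the dose before interpreting the phenotype. Strong stimulation can induce a state resembling torpor, in which feeding and RER decline as part of a general slowdown. The customary 1 mg/kg may therefore imitate or inflate a specific effect.

Give the mice three days to settle and record three more as baseline. Administer vehicle and CNO at 0.03, 0.1, 0.3 and 1 mg/kg in separate sessions, measuring body temperature beforehand and after 2 and 24 hours. From gas exchange in ml/h, plot hourly values of:

- RER = VCO2/VO2
- Expenditure (kcal/h) = (3.941 × VO2 + 1.106 × VCO2)/1000

**The working dose is the lowest effective one that reduces neither expenditure nor temperature.** It can be some thirty times below the customary dose. Evidence across circuits is sparse, so titrate every preparation, and describe the effects jointly if none of the doses separates them.

Because eating less itself lowers RER, also withdraw food an hour before a daytime injection and look for a fall below the vehicle plateau. Delayed gastric emptying may still contribute.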